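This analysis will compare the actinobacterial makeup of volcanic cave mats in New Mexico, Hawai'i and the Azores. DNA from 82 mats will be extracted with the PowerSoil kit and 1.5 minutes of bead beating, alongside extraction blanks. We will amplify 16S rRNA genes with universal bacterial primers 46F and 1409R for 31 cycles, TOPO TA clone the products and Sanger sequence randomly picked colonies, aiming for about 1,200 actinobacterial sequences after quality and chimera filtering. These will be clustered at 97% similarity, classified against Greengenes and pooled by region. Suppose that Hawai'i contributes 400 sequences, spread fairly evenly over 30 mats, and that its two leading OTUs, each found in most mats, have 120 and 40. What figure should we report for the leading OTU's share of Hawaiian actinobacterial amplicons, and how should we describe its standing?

The leading OTU accounts for 120 of 400 sequences, or 30%, and the runner-up for 10%. The main question is whether so few clones could create a false impression of dominance. Randomly picked colonies sample the library without favouring a particular ranking, and limited depth mainly costs information about rare taxa. The binomial standard error on 30% is about 2.3 percentage points, giving a 95% interval of roughly 26–35%, against 7–13% for the second OTU. The gap of 80 sequences is more than six times its standard error, so chance picking is not a credible explanation.

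Clones from the same mat are not independent, and one or two unusual mats could in principle inflate a pooled count. Here each mat supplies only about 13 sequences, and both OTUs occur in most mats, so no small group can account for the lead. Variation among mats will widen the interval somewhat, but even doubling the standard errors would leave the two clearly separated.

Lysis efficiency, primer matching, rRNA gene copy number and 31 cycles of PCR can all shift sequence proportions away from cell proportions, possibly severalfold. That would matter for a claim about cells or biomass. The requested figure is a share of amplicons, however, so those effects are already part of the quantity being described.

The figure to report is 30% (120 of 400), with an approximate 95% interval of 26–35%, or preferably the interval obtained by resampling whole mats. The OTU can be described as widespread and clearly the most abundant in the pooled Hawaiian actinobacterial amplicons, about three times as frequent as the next, although it is not a majority and need not lead in every mat.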